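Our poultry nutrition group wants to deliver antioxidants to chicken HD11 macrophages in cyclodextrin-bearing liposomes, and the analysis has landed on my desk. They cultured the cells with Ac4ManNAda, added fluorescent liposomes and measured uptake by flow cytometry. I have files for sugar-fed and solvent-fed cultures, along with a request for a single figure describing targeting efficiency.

The usual calculation divides labeled-cell uptake by unlabeled-cell uptake, but that counts any increase in the cells' general appetite as targeting. Adamantane can activate macrophages on its own. In the mouse line RAW 264.7, this sugar elevates CD11b and gives lipopolysaccharide-like amounts of CD86 and F-actin. It does so without inducing nitric oxide, so our routine nitrite test could miss it.

I do not know whether chicken cells respond similarly. To find out, I will request liposome-free cultures with vehicle, the full label, amantadine or adamantanecarboxylic acid up to 800 µM, ManNAc at fivefold the label concentration, and dose-matched Ac4ManNAc. Lipopolysaccharide will be the positive control. After checking viability and reagent endotoxin, I will express phalloidin and available chicken activation markers relative to vehicle. Shifts with free adamantanes but not the untagged sugars would point to the cage.

The targeting figure must come from a single labeled culture, as uptake of cyclodextrin liposomes minus uptake of equally bright plain ones. Amantadine preblocking should shrink that gap. Any extra plain-liposome uptake caused by labeling goes in a separate column for activation.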